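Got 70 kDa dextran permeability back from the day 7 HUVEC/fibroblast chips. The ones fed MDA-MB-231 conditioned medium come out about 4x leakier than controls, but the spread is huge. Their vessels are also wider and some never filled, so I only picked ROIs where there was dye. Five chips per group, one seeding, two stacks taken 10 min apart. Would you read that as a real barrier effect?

Not yet. A fourfold increase is plausible, since MDA-MB-231 cells secrete VEGF and other permeability factors, but one seeding with uneven filling can't separate that from a measurement artefact. I'd check these in your existing stacks, in order:

1. Vessels may still have been filling. The calculation assumes constant intravascular intensity, so compare the lumen signal at both times and flag ROIs that change by more than about 10%.
2. Dye may have entered the gel from the side channel or a broken vessel. Look for gradients from the gel edge and bright patches in the first stack, and score focal leaks separately.
3. Geometry may be skewing the numbers. Use each ROI's own vessel volume and surface area, ideally from an endothelial label, because leaked dye inflates a dextran mask. Count only perfused vessels as exchange surface, and keep unfilled lumens out of the gel measurement.
4. Your ROIs may represent different subsets of each network. You can only measure filled vessels, but report perfused fraction and diameter alongside permeability.

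Then average the ROIs within each chip and plot the five values per group on a log scale. If most treated chips still exceed the controls, I'd call it a promising preliminary result. If the highest values come from the worst-filled chips, I'd suspect the assay.

Check your dose too. Some widening is expected, but days in half or more conditioned medium can distort growing networks until they perfuse unreliably. The limit may differ for MDA-MB-231, so pilot one-third and a lower fraction, and choose one that fills reliably.

To confirm the effect, run three independent seedings with four or five chips per group. Grow the networks in normal medium until they perfuse, then treat for 24 to 48 hours, which helps separate barrier effects from altered vessel growth. Mix conditioned medium with fresh at your chosen fraction, and give controls the same mix made with unconditioned base, matching serum and supplements. Overnight TNF-alpha at 10 ng/mL makes a useful positive control.

Choose ROIs before adding dye, level the reservoirs so pressure doesn't drive leakage, and image every two to three minutes for 15 minutes. A steady lumen signal with a linear rise in the gel gives you a number you can trust.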